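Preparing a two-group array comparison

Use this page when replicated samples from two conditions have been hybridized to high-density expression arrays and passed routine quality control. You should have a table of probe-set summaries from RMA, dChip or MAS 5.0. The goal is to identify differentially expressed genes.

1. Inspect between-group log2 differences against average log2 signal. All three algorithms can leave intensity-related bias, and unbalanced regulation seems to encourage it. Testing directly can yield a list dominated by artifacts.
2. Build a baseline r by averaging the central half of each probe set's log2 values. View M = x − r against A = (x + r)/2 for every array x, since bias among replicates costs power. When all trends stay at zero, skip to testing.
3. Otherwise, find common anchor genes. From N noncontrol rows, cut the (N − 5000)/4 whose within-array ranks show most variance across arrays. Make four such cuts, recalculating ranks so regulated genes stop disturbing their neighbors.
4. Smooth M on A for each array with lowess at span 0.25. Use only the 5,000 anchors, so real changes survive.
5. Replace every x with x minus the interpolated curve, which estimates its bias.
6. Test once plots are level and replicates agree better, and compare against uncorrected results to see which conclusions hold.

Do not rely on this correction when few genes remain unchanged.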